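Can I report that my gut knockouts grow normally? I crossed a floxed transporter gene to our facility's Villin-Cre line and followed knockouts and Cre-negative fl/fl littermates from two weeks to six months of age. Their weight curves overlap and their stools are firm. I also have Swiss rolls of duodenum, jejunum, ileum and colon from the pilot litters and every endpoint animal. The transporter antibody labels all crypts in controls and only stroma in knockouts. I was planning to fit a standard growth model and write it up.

Yes, fit the model and report what you found.

A healthy Villin-Cre knockout is hard to interpret when the driver has skipped some crypts. These keep supplying normal epithelium, which probably absorbs and secretes enough to cover for the mutant tissue. With floxed Lsd1, for instance, that is the reason to choose the fully deleting JAX 021504 over the patchy constitutive Robine line. Experience with these drivers is mixed between labs, so the deciding check is always to count protein-positive crypts in your own cross.

Your slides already answer that question. The knockouts have no positive crypts in any segment, in either the pilot or the endpoint animals, and the labeled stroma shows that the stain worked. There is no normal epithelium to hide a defect, so breeding with another driver would gain you nothing.

Analyze weight by genotype and age, accounting for sex, litter and repeated measurements. Give the genotype difference with its confidence interval, and show the staining beside it. You can conclude that epithelial loss of this transporter had no detectable effect on growth or stool through six months under your housing conditions.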